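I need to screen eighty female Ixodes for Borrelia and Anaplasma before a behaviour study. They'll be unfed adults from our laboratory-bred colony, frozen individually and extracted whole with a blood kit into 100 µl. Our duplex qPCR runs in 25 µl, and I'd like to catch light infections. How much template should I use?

Loading heavily to find scarce targets can backfire when an extract also holds substances that block the reaction. With ticks, that risk goes with collection from a host. Even flat specimens can then fail completely for one target. Labs report differing results, so anyone testing those should check a 2 µl volume by counting spike failures in dozens of extracts.

Yours are unfed and laboratory-bred, and such ticks amplify normally at 10 µl. Cutting the volume would only sacrifice the sensitivity you want. Use 10 µl per 25 µl reaction, in duplicate, with your usual positive controls and extraction blanks.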